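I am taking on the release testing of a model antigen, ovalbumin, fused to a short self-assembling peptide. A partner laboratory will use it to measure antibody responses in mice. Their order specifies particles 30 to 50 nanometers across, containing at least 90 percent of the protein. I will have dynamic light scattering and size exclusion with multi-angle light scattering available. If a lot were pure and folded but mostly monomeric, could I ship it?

If we were simply hunting for a stronger immunogen, I would keep such a lot and compare it with unfused antigen in animals. A β-annulus fusion of one viral receptor-binding domain looks largely monomeric and still outperforms the free domain in mice, so size alone can wrongly eliminate a candidate.

This order, though, is for a defined particle. An unassembled lot fails that specification however potent it is, and no mouse result could change the verdict. Routine release testing applies.

I will sample each lot in its final buffer at the supplied concentration and measure diameter by dynamic light scattering. Because large species dominate that signal, I will get the assembled fraction from the size exclusion concentration trace, checking column recovery and using multi-angle scattering to confirm the particle peak's mass. Identity, purity, folding and endotoxin get their usual checks.

I will ship lots that pass those checks and have at least 90 percent of their protein in particles of 30 to 50 nanometers. I will reject a mostly monomeric lot and have it remade.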